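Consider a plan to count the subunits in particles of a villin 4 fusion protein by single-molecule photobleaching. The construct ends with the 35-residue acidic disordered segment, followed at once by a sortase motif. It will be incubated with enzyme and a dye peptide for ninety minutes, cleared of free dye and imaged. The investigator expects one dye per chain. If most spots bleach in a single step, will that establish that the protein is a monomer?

Sortase conversion can remain incomplete even when the motif sits on a disordered tail. At this direct villin junction, ligation is unfinished after four hours with abundant triglycine. Removing free dye leaves the unlabeled chains in the sample, and a dimer containing one of them bleaches in one step. The plan therefore cannot establish that the protein is monomeric.

The junction should be redesigned with a spacer before the motif. With SrtA7M and a 200-fold excess of triglycine at room temperature, the FH8 villin fusion exceeds 90% conversion within four hours when given one glycine. With two G4S repeats, it reacts completely within 30 minutes.

A dye peptide requires its own check. Run the spaced and direct constructs together at the intended dye concentration, and estimate conversion by intact mass spectrometry at 30 minutes and four hours. If even the longer spacer gives no improvement, examine the enzyme, partner and conditions. For a short labeling protocol, choose the longer spacer, and count bleaching steps once nearly all chains are confirmed to carry dye.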